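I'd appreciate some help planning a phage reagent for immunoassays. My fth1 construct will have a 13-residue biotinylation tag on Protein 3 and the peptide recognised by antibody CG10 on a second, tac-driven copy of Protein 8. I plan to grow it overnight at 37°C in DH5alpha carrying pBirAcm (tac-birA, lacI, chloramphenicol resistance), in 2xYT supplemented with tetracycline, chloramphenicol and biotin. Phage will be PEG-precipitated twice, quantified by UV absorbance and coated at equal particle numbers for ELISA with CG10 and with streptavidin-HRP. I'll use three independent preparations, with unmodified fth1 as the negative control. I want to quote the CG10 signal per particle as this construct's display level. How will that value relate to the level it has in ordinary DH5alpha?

Equal particle numbers and an unmodified fth1 control account for loading and background binding. They do not account for the host, and the two hosts differ by more than biotin ligase: pBirAcm also supplies Lac repressor.

That repressor acts on any tac promoter in the cell, including the one driving the recombinant Protein 8. Ordinary DH5alpha has little or no repressor available to control a multicopy tac promoter, so the fusion is expressed substantially without induction. With plasmid-encoded LacI and no IPTG in the planned medium, it will be largely repressed. Wild-type Protein 8 is still made from its own promoter, so phage assemble normally but incorporate a smaller share of the CG10 fusion. Normalising per particle cannot cancel this, because the composition of each particle has changed. Plasmid-borne LacI commonly represses tac by tenfold or more, so the effect is likely to be large, although ELISA signal need not fall in proportion.

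The streptavidin result could be falsely reassuring. The tagged Protein 3 does not depend on tac, and leaky BirA expression plus the host enzyme can biotinylate its few copies. All three preparations could thus agree, with good yields and clear biotin signals.

The CG10 signal per particle will most likely understate display in ordinary DH5alpha, roughly severalfold or more, and may approach background. It should be quoted only for that host and medium. Adding IPTG, at roughly 0.1 to 1 mM, should induce both the fusion and BirA, but will not necessarily reproduce the ordinary level. That value requires the same construct grown in plasmid-free DH5alpha and compared on the same plate within the ELISA's linear range.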